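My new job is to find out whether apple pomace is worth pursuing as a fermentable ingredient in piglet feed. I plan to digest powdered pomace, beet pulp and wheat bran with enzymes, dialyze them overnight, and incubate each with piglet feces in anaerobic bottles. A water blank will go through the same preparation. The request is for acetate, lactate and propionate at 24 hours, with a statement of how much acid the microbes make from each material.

My first thought is to subtract the blank at 24 hours, but that assumes the bottles start level. Infant stool cultures of concentrated food digests often differ in acids at the first sample, even after a day of dialysis. I should expect something similar with piglet material and check for it. The likeliest explanation is acid from the food or its digestion outlasting dialysis, with a few minutes of microbial activity before sampling a distant second. Any head start in the pomace bottles would stay in the endpoint difference, and I would credit it to the day's fermentation.

I therefore need 1 mL from every bottle, blank included, as soon as it is inoculated. I will spin it cold and freeze the supernatant at −80 °C. For each acid and bottle, I will start with ΔC = C(24 h) − C(0), then calculate ΔC(material) − ΔC(blank). Microbes also consume acids, so I must call this net change.

I will judge pomace on that figure and print its starting concentrations beside it.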